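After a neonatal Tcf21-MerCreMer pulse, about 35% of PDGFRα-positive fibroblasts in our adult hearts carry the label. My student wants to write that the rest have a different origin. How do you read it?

Incomplete labeling is the likelier reading, since most cardiac fibroblasts derive from Tcf21-expressing epicardium, and unlabeled cells say little about origin. I'd consider these in order:

1. Recombination was partial. Count a few days after the pulse, and compare repeated doses or a sensitive reporter such as Ai14, ideally in littermates. Even bright Rosa26 reporters can differ greatly in how many cells recombine after a brief pulse. A rising fraction shows you were missing cells.
2. Some fibroblasts expressed little Tcf21 at the time. Check neonatal sections by in situ hybridization.
3. A minority really are endocardium-derived, particularly in the septum. Compare regions in your existing sections, then confirm with an independent trace such as Tie2-Cre.

For now, your student can write, "Cells expressing Tcf21 neonatally give rise to at least 35% of adult PDGFRα-positive fibroblasts; the origin of the remainder was not determined."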